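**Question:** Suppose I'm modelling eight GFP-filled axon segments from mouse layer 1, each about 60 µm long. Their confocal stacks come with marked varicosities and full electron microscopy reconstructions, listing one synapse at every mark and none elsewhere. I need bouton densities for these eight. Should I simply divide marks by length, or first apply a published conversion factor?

**Best answer:** Calling a bulge a bouton sounds like identification by form, which goes wrong when unexamined objects of similar form get counted. On filled axons, swellings can be hollow or hold only mitochondria, and synapses on the shaft can be overlooked. Labs disagree about how often, so ordinarily you would check both errors for your pathway.

Either error, however, requires a mismatch between swellings and synapses. Your reconstructions cover the very segments being modelled, and the match is one to one. A factor from someone else's axons could only spoil a correct count. Divide each segment's marks by its traced length, and use that as its bouton density.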